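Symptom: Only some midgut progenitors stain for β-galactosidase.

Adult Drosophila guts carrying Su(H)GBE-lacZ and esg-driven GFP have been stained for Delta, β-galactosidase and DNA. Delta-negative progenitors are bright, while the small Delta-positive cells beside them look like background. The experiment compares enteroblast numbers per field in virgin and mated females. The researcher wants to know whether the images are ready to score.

Score the images as they are, counting GFP-positive, β-galactosidase-positive, Delta-negative cells with the same criteria in both groups. Blank stem cells are expected with Su(H)GBE-lacZ. They become a problem when you need to measure the stem cells' own weak Notch activity, which calls for E(spl)mβ-lacZ and confirmation that Notch RNAi removes the signal. Here the outcome is enteroblast number, and the standard reporter identifies those cells well. Its silence in stem cells makes counting easier, so no new reporter or knockdown is needed.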